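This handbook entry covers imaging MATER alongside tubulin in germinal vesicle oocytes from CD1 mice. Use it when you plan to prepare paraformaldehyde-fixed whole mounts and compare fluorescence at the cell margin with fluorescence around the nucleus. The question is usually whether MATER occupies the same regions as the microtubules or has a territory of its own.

1. Reserve a single day for the whole procedure. The customary overnight primary gives MATER a misleading cortical ring, and merely leaving fixed oocytes overnight in buffer can give lattice proteins that appearance.
2. Fix fresh cells (4% paraformaldehyde, 30 minutes), rinse, and permeabilize (0.5% Triton X-100, 30 minutes) to admit antibody.
3. Wash three times, five minutes each, in PBS containing 1% BSA and 0.5% normal goat serum to reduce background.
4. Add primaries at once for one hour at room temperature, because prompt, brief incubation reveals interior MATER.
5. Wash, incubate in secondaries for another room-temperature hour, wash and mount.
6. On your first run, stain part of the batch overnight and image it identically, because outcomes are not uniform between laboratories. A ring unique to that portion is an artifact.
7. Judge MATER independently of tubulin. Tubulin tolerates overnight staining, so it can look normal beside a false ring.
8. Record MATER as cortical only after sections, which lay the interior open to antibody, show the same enrichment.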